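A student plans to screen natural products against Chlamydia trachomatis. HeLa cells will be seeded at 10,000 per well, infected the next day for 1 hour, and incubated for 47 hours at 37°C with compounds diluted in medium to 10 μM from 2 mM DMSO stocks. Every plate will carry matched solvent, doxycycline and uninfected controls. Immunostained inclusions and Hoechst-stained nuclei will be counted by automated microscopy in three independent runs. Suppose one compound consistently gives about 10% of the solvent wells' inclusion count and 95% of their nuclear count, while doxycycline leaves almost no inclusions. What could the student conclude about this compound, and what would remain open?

If this result proved misleading despite good controls, where would I look? I'd first consider the solvent, since normalising to it hides any harm it does. Diluting 2 mM to 10 μM gives 0.5% DMSO, which HeLa cells generally tolerate for two days. Both sets of wells receive it, and the solvent wells support infection, so it cannot plausibly explain a tenfold difference.

I'd next consider what counting misses. Tiny or aberrant inclusions could escape detection yet recover after washout, and doxycycline wouldn't reveal that about this compound. That is plausible enough to undermine a claim of killing, but it still represents impaired development. Likewise, nuclei can persist in stressed cells, although 95% of the control count after roughly two doubling times makes substantial toxicity unlikely.

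I'd conclude that the compound reproducibly reduces detectable inclusions by about 90% at 10 μM with little effect on host cell number, making it a credible antichlamydial hit. Added after infection, it probably acts after entry. Its potency, selectivity margin, bacterial or host target, and reversibility remain open. Dose-response measurements with a separate viability assay, followed by washout and infectious progeny assays, would be my next steps.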